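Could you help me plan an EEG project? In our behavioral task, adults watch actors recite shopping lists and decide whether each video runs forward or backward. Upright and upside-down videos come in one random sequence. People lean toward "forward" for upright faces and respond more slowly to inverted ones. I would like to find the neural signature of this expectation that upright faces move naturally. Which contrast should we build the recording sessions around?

First find out whether that bias survives a change in trial order. In a mixed sequence, people may treat "upright" as a hint to say "forward", and switching may account for the slowing. Your EEG contrast could end up tracking effects of the sequence.

1. Before recording, randomly assign new participants to your current design or a blocked one, with identical clips, trial counts and exclusion rules.
2. In the blocked version, change orientation only at a break and give half the participants each order. Keep playback direction balanced and random.
3. Convert the "forward" response rates for forward and backward videos to z scores using the inverse cumulative normal. The first minus the second is d′, and minus their average is the criterion.
4. Test the design-by-orientation interaction for criterion and log reaction time. This matters because the proposed mechanisms are unconfirmed and small effects could remain.

Pursue the bias as a feature of face processing only if it persists with blocking. Otherwise, build blocked EEG sessions around the upright sensitivity advantage, which should survive.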